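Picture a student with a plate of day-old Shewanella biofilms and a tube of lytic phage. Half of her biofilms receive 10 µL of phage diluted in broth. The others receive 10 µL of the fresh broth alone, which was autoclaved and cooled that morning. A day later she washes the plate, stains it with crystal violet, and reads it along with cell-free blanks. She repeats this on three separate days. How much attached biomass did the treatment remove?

Divide by her control wells, just as you normally would. For each day, subtract the blank, average the phage wells to get P and the broth wells to get U, and calculate removal as 100 × (U − P) / U. Then report the mean and spread across days.

When would you have to think harder? You would if the control liquid were heat-inactivated phage stock. That material can encourage biofilm even though it cannot infect, and the swollen denominator then overstates removal or conceals stimulation. Not every laboratory sees this, so anyone using such stock should treat it as its own experimental group and check it against plain medium.

Now look at what our student heated. It was fresh broth, which had never contained phage or lysed cells, and she added the same volume to her controls as to her treated wells. She already has the plain-medium baseline we want. Her percentage stands as the effect of that phage preparation after a day of exposure, and there is nothing to adjust.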